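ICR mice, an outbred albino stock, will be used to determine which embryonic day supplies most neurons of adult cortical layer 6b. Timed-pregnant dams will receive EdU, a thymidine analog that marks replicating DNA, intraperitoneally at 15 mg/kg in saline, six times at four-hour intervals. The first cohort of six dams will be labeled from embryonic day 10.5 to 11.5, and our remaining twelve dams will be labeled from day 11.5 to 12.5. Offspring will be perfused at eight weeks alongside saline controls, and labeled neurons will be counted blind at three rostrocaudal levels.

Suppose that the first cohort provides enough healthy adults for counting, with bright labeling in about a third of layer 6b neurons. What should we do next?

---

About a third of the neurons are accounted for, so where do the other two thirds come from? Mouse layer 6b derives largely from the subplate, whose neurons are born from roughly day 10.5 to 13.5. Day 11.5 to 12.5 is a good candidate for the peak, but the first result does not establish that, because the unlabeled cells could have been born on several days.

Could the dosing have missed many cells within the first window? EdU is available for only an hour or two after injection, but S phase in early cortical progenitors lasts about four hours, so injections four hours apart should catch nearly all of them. Survival is less secure. EdU damages DNA, the doses total 90 mg/kg, and obtaining enough adults does not tell me how many pups were lost. Embryonic sensitivity also changes with stage, so should I stake every remaining dam on a different day?

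Nothing in the first result predicts disaster. The warning comes from limited experimental evidence on this schedule, which at day 11.5 to 12.5 tends to lose almost all pups to stillbirth or abandonment. Whether the drug or the handling is responsible is unclear. Four injections six hours apart allow viable litters and still label well, although some cells may escape.

I would label day 11.5 to 12.5 with four injections of 15 mg/kg, six hours apart, starting with two dams and following their litters through birth and nursing before treating the rest. Allow for the different spacing when comparing windows, since it could undercount the later one. I am fairly confident that this is safer, but survival still needs confirming.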